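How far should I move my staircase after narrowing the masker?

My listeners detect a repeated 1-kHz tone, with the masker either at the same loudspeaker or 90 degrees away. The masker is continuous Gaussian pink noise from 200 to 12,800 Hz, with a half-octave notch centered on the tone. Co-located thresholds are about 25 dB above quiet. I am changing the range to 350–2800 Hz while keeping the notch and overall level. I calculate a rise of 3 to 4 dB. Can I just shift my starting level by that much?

**Best answer**

Yes, that is a sound forecast for your stimulus.

Narrowing a masker can cost far more than the energy calculation suggests when the masker consists of a few tones redrawn at random on each burst. Listeners can often separate a repeated signal from such tones when they are widely scattered, and lose that advantage when they are confined to about three octaves around it. A rise of roughly 20 dB is a tentative planning figure for that case.

Your masker is continuous Gaussian noise. It contains no separate, changing tones to confuse with the signal, and threshold is governed mainly by the noise power passing through the auditory filter at 1 kHz. You can proceed in the usual way.

1. Find the occupied widths. The old range spans six octaves and the new one spans three. Removing the notch leaves 5.5 and 2.5 octaves.
2. Calculate the level change. Pink noise has equal power per octave, so at fixed overall level the power near the signal rises by 10 log10(5.5/2.5), or 3.4 dB. The distant frequencies you are removing contribute little masking at moderate levels.
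3. Add that amount to each listener's co-located threshold. They are far enough above quiet for threshold to follow noise level approximately decibel for decibel.
4. Raise the starting level and upper limit by about 4 dB, keeping your normal margins and step sizes.
5. Measure the spectrum at the head position to confirm the overall level and notch depth. Check that the first few tracks settle near the prediction.
6. Measure both loudspeaker arrangements with the new noise, and calculate spatial release as co-located minus separated threshold within each range. As always, check whether separated thresholds approach quiet, since that limits the release you can observe.

There is no reason to build in an extra 20 dB here.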